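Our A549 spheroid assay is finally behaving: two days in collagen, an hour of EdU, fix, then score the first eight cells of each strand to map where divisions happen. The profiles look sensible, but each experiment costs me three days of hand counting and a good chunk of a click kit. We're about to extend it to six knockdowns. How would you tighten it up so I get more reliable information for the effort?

I'd add phospho-H3, since you want to map divisions. EdU marks S phase, and cells in strands can drift tipward during G2, so it may underestimate leader divisions. This doesn't hold everywhere, so first compare both profiles in controls, pooling many strands because mitoses are rare. If they differ, map divisions with phospho-H3.

Then automate the counting, shrink the click reaction, and spend the savings on independent repeats.

1. Segment nuclei with Cellpose or StarDist, mark each tip and base by hand, and let a script assign position and marker status. Validate it against your existing counts, and spot-check each knockdown blind.
2. Use 40 to 50 µl gels in glass-bottom 96-well plates. Homemade click mix is much cheaper: try 2 to 5 µM fluorescent azide, 1 to 2 mM copper sulfate and 10 to 20 mM fresh ascorbate, added last. Compare it with the kit once.
3. Choose one main comparison beforehand, such as leader versus positions two to eight. Keep the full profile as secondary.
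4. Start with about ten spheroids per condition in three or four independent experiments, with a non-targeting control on every plate. Treat experiments as your replicates, since strands from one spheroid aren't independent.
5. Record strand length and number, and include short strands. Requiring eight cells would hide your strongest invasion phenotypes.

Run a 2D EdU well for each knockdown too, to separate general slowing from a positional effect, and confirm hits with a second guide or siRNA. Check your best one or two hits by live imaging before claiming where divisions happen.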